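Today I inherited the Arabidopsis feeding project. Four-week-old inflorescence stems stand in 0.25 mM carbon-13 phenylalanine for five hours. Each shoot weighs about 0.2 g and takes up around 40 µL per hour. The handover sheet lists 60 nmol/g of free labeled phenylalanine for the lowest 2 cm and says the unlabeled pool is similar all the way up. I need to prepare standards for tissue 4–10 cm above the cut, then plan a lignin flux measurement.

The natural first move is a budget: 40 µL/h × 5 h × 0.25 nmol/µL gives 50 nmol, or 250 nmol/g. I could guess that lignin takes half and center my standards near 125. But that would treat all untraced label as free phenylalanine, evenly spread. Even a measured unfed consumption rate would mislead me, since supplying phenylalanine seems to make stems lignify faster. The budget only sets a maximum.

Everything reaching my upper segments must first pass the lignifying base, which appears to be a strong sink. I should expect a twenty- to thirtyfold drop, putting them near 2–3 nmol/g. The flat unlabeled profile tells me nothing about delivery from the tube.

Here is what I will do.

1. I will cut fresh stems under water, retain the cauline leaves, feed in Murashige and Skoog medium, and rinse off surface label at harvest.
2. I will first measure both forms of phenylalanine in successive 2 cm pieces. Leaves, flowers and siliques get their own tubes, because the stem may not predict them.
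3. I will center standards at 60/20 = 3 nmol/g and run them from about 0.15 to 100, which should also cover the unlabeled pool. An upper extract will tell me whether to shift them.
4. For flux, I will combine about ten basal pieces per replicate. Including the rest would mostly add poorly labeled tissue.
5. I will harvest at several times, take the slope of labeled monomers released from lignin, and scale it by our measured ratio of total lignin to released monomers.
6. I will plot pool size as well as labeled/(labeled + unlabeled), since a steady fraction can hide a growing pool. I also need another dose to see whether feeding changes the flux.

The sink is an inference, and the size of the drop is poorly established across doses and times. My pilot has the final say.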